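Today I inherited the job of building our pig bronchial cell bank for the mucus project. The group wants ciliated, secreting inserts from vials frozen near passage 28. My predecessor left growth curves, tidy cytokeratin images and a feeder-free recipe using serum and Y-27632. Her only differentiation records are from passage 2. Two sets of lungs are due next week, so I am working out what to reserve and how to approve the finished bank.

My first booking has to be the tri-gas incubator. I want these cells at 2% O₂ and 5% CO₂ from the day I isolate them. If I used ambient oxygen, I could match all her curves and images and still freeze a bank whose cells peel away within a fortnight of airlift. Adjusting the gas at that point would not recover them.

I also need ordinary incubator space, because differentiation goes best at ambient oxygen. I will order enough Y-27632 for both phases, as older monolayers generally open gaps when it is removed.

Approval must rest on what passage 28 cells actually do. For each pig, I will seed 200,000 cells/cm², wait two to four days for confluence, and switch to feeding differentiation medium from underneath. I will monitor attachment and blank-corrected resistance times area for at least three weeks, with and without inhibitor, then stain for cilia and mucins individually. I expect weaker differentiation than she saw. With so little replication behind the 2% setting, I will freeze earlier passages too.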